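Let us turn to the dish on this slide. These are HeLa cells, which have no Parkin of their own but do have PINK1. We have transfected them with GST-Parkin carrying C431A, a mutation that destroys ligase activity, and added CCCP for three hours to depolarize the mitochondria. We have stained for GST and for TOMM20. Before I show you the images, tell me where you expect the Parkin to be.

If you said cytosolic, you overlooked the tag. Expect mitochondrial enrichment. GFP- or HA-tagged Parkin needs to deposit ubiquitin, which PINK1 phosphorylates into more docking sites. GST dimerizes and bypasses that feedback, probably because each molecule bound to scarce phospho-ubiquitin brings a partner. So compare wild type and mutant with both GST and HA, and add A320R, which should abolish the rescue by disrupting phospho-ubiquitin binding. This evidence comes from overexpression in one cell line. You can also exploit the effect: oligomeric Ash-Parkin C431A traps fleeting E2 partners, fused to tetrameric Azami-Green, in visible foci.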